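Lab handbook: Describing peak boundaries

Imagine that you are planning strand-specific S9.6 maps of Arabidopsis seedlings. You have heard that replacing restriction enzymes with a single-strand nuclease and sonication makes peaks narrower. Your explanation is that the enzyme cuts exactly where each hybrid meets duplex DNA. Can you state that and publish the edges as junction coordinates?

1. Use mung bean nuclease (5 U per 100 µl, overnight, 37 °C), then sonicate. This shortens most Arabidopsis peaks while closely matching restriction-based maps. Avoid S1 at that dose, which matches much worse.
2. Don't state your explanation as fact. Mung bean nuclease cuts a synthetic junction, but sonication could be setting genomic edges.
3. Before claiming nucleotide precision, sequence the same DNA with sonication alone and consider only nuclease-dependent read-start pileups, because shearing also creates ends. Until then, publish the edges as approximate boundaries.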